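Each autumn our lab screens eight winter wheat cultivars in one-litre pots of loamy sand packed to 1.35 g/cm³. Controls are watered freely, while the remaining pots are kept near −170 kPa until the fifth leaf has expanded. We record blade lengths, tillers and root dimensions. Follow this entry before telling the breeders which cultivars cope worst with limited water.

Growth in a drying pot reflects both water supply and soil strength. Soil like ours can harden about threefold, approaching 1 MPa, and 0.75 MPa restricts leaves and tillering even in wet conditions. The worst performer may simply be the most sensitive to impeded roots.

1. Probe both treatments with a penetrometer (2 mm, 30° cone), because loose packing does not guarantee weak soil.

2. Compare root diameters at equal nitrate, which itself affects thickness. Thicker roots in dry pots suggest impedance.

3. Grow all eight cultivars in sand columns with nutrient solution standing 30 cm below the surface. Put 17 kg on a 14 cm disc, and give controls foam dummies. This produces about 0.75 versus 0.2 MPa without withholding water.

4. Compare stressed-to-control blade length ratios, because plant size differs between systems. Similar ratios and rankings favour impedance, although the evidence is indirect and says nothing about yield.

5. Until this is done, tell the breeders "sensitive to moderate soil drying, possibly through hardening", because the pots alone cannot establish water shortage as the cause.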